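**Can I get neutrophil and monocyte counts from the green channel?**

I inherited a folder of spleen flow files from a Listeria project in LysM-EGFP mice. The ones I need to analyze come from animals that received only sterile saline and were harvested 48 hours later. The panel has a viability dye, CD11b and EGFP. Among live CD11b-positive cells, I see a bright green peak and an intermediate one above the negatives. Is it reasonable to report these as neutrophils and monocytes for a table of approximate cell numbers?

Yes, the standard brightness gates suit these samples. The time to distrust them is during established splenic Listeria infection, when neutrophils and inflammatory monocytes reach similar EGFP levels and a cutoff from healthy animals mixes them up. Your mice received only saline, so they were uninfected at harvest. The resting pattern of bright neutrophils and intermediate monocytes applies, and your two peaks agree with it.

Exclude debris, doublets and dead cells, then select the CD11b-positive population. Display EGFP on a logarithmic or biexponential axis. Put one boundary above the negative cells and another in the dip between the two positive peaks. Keep those boundaries for all files acquired at the same settings, glancing at each plot to see that they fit.

For each gate, divide its event count by the number of live single cells, then multiply by that spleen's total viable cell count. If the totals were never recorded, give percentages. Label the columns as EGFP-high neutrophils and EGFP-intermediate monocytes, and state in the legend that the animals were saline controls.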